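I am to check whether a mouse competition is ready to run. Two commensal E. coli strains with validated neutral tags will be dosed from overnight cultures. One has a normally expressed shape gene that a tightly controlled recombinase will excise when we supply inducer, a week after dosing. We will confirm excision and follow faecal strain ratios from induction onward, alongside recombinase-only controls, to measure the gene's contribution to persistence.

The recombinase might itself cost fitness, but the controls cover that. What makes me pause is that the cells enter a test straight from a long rest, and living things keep traces of their earlier conditions. Worms reared warm make few large stress granules in the gonad core after a later heat shock, possibly through acclimation.

With shape mutants, an overnight culture can supply normal-looking cells and hide a severe colonization defect. For that to happen, though, there must be a mutant in the flask, with a defect that stationary phase can mask. Both of mine have a working gene when swallowed. The mutant first exists a week later, inside the gut, and my baseline is taken then.

The plan is ready. I'll dose from overnight cultures, divide later ratios by the ratio at induction, and report the effect on persistence.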